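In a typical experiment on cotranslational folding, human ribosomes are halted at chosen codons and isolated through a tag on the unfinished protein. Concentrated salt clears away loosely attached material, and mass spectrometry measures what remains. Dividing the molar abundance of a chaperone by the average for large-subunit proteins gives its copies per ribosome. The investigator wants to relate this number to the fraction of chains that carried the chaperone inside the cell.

Let C be cellular chain occupancy and f the fraction surviving purification. Loss alone gives a measurement M = fC, making M a lower bound. But salt can also remove the 40S subunit, apparently opening ribosomal binding sites. Their contribution R gives, at chain length L:

M(L) = fC(L) + R.

M can therefore exceed C, and three checks follow. Measure 40S depletion to see whether those sites are exposed. Vary L, since R should stay constant. Map crosslinks to distinguish the two locations. Constant M with solely ribosomal contacts suggests that R dominates, leaving C undetermined.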